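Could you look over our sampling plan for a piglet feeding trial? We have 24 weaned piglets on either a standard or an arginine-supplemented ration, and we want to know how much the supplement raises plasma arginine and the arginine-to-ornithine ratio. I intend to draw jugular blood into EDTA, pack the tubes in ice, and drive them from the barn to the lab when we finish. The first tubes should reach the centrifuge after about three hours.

Take the centrifuge to the barn. In mouse blood, about two hours on ice can leave plasma arginine below 20 µM and ornithine above 150 µM, probably because arginase keeps working in the tube. That evidence is preliminary and does not establish a rate for pigs, but ice, EDTA, and a clean draw cannot be assumed to protect your samples.

1. Have a colleague spin each tube as soon as it is drawn.
2. Transfer the plasma, quick-freeze it on dry ice, and note the elapsed time. Store it at −80°C.
3. Ask the analyst to deproteinize promptly after thawing, since plasma can contain arginase too.

If barn processing is impractical for the full trial, test the delay beforehand. Split blood from several piglets on each ration, separating one portion immediately and the other after your longest expected hold. Transport whole blood only if the change is small beside the supplement effect you hope to detect.

Finally, examine each piglet's values. Very low arginine and high ornithine, with their sum roughly unchanged, suggest conversion after collection.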